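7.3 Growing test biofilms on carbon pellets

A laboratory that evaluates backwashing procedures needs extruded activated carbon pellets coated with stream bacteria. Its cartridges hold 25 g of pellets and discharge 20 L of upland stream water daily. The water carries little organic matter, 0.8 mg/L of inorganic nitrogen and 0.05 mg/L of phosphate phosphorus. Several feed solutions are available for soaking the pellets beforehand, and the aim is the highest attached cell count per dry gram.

The customary approach is to screen the feeds in flasks and adopt the winner, usually a complete medium such as LB. Its flaw is that a flask exhausts minerals which a cartridge continually receives. Under flow, firmly adsorbed sucrose can produce several times more biofilm than LB.

The deciding quantity is cumulative supply per gram:

Supply = concentration × flow × time ÷ dry carbon mass.

Over eight days, each gram here meets 6.4 L of water, containing about 5.1 mg of nitrogen and 0.32 mg of phosphorus. Consuming 10 mg of substrate carbon requires at most roughly 1.2 mg and 0.26 mg, so sucrose is appropriate.

Each gram is shaken for 24 hours at room temperature in 50 mL of sterile 0.48 g/L sucrose. Once uptake is confirmed from the loss of dissolved organic carbon, the pellets are rinsed and packed. They should be used near day eight, because biomass subsequently declines.

This guidance derives from granules in one groundwater. For pellets and stream water, verify it in small flowing cartridges containing sucrose-loaded, LB-loaded and unloaded carbon.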